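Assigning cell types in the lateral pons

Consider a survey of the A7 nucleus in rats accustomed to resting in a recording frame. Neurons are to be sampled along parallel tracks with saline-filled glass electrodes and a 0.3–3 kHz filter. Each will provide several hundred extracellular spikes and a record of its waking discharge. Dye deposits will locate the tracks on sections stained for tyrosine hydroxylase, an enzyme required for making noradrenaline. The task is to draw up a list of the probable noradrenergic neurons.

The useful feature of these spikes is their proportions. In an ordinary rat A7 spike, a longer first phase brings a correspondingly later trough. Putative noradrenergic cells have a trough later than this scaling allows. A broad ordinary spike can nevertheless last as long as one of theirs, so a duration threshold mixes the classes. The notch that follows the peak in locus coeruleus neurons is also a poor guide, since most A7 candidates lack it.

1. Apply the same filter to all records, average the spikes of each neuron, and display the main peak upward.
2. Choose one definition of onset. Measure from it to the baseline crossing after the peak, called D2, and to the bottom of the following trough, called D3.
3. Calculate D3/D2. For illustration, a D3 of 1.2 ms gives 1.5 when D2 is 0.8 ms, but 2.0 when D2 is 0.6 ms.
4. Confirm that ordinary spikes fall near 1.5. If they do not, reexamine the landmarks and filter before continuing.
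5. Draw histograms of D3 and D3/D2. Without consulting waveform, mark the cells that lie among stained neurons and fire regularly at about 1 Hz in waking.
6. Adopt the ratio if it separates the marked cells better, and retain D3 if that serves equally well. If neither separates them, work from histology and firing.
7. When using the ratio, treat values above about 1.7 as long spikes. This number has not been independently validated, so place the cut in the gap of the actual distribution, blind to any experimental outcome. Do not split a distribution that has no gap.

Some other neurons also produce long spikes. Where identity must be certain, fill the recorded cell with tracer, stain it for the enzyme, and let that result overrule the waveform. For the survey, list a long-spike cell as putative noradrenergic, notched or not, when it lies among stained neurons, and note slow, regular firing as further evidence.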